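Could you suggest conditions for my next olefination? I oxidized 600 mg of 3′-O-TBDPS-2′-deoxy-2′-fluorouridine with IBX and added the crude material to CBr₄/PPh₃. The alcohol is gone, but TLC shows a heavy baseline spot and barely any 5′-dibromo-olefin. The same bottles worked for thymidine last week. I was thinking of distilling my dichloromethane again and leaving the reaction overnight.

Benzoylate the uracil at N3 before you make the aldehyde. Your baseline material is probably a dead end, possibly from the base reacting with that aldehyde, so drier solvent and longer stirring are unlikely to help.

Mask the 5′-hydroxyl with dimethoxytrityl first, or it will be esterified. Treat with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine for 3–4 hours at room temperature. Detritylate, confirm by NMR that the imide NH is gone, and repeat your two reactions on a small portion. Expect about half to reach the olefin.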